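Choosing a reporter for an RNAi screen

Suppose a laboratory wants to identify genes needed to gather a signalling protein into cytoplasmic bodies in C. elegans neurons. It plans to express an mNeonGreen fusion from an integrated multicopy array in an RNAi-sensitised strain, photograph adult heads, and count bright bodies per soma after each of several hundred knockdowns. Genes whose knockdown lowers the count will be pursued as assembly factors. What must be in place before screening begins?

The laboratory must first establish that the bodies reflect the signalling protein. Unfused mNeonGreen forms foci in some neuronal cell bodies of the worm, so a screen scored on this reporter could recover genes that affect only the tag. Moving to a single copy weakens those foci without abolishing them.

The most useful step is to rebuild the reporter at similar expression with monomeric EYFP, verifying its A206K substitution. This protein stays diffuse on its own in young adult head neurons, even when overexpressed. Bodies that persist after the exchange do not depend on mNeonGreen. Bodies that vanish may be artefacts or genuine acidic compartments, where EYFP is quenched. Antibody staining of the untagged protein distinguishes the two.

Alongside this, mNeonGreen alone should be imaged across many cells, with promoter, expression level, neurons and age matched. Similar foci make the reporter suspect without disproving it, and a diffuse control does not replace the rebuild.

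The screen should wait until the bodies are confirmed, and should use the monomeric EYFP reporter if they persist in it.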